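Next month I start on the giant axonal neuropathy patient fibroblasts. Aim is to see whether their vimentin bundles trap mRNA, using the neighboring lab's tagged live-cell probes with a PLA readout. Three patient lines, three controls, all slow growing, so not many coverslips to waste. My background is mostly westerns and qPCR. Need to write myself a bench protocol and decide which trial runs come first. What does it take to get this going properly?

Get the assay working in one control line first, and plan on three to four weeks of pilots. The main trap is that bundles concentrate vimentin, so more PLA dots there need not mean trapped mRNA.

Get the neighbors' protocol, watch a delivery, and borrow a working probe and antibody pair as your positive control. Meanwhile, expand, mycoplasma test and freeze all six lines at similar passages.

I'd run the trials in this order:

1. Check ordinary vimentin staining, including one patient line. Try methanol for 10 minutes then acetone for 2, both at −20°C, against 4% PFA for 10 minutes followed by 0.2% Triton for 5. Methanol/acetone is my default here, since the probes bind before fixation and PFA can lower vimentin PLA counts even when staining looks equally good.
2. Optimize delivery with a poly(A) probe. If they use streptolysin O, start around 0.2 U/mL of activated toxin with 30 nM probe for 10 minutes at 37°C, serum free, then allow 15 to 30 minutes in complete medium. Check survival and RNA retention after fixation.
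3. Test PLA with both fixations, titrating tag and vimentin antibodies from different species until dots are countable. Include untagged probe, tagged scrambled probe and an omitted primary. Choose the fixation giving the most specific PLA signal while retaining RNA and filament structure.
4. Pilot one patient and one control, then run all six together on three separate days.

Your bench protocol will be to seed to 60 to 70% confluence, deliver, recover, fix, wash three times in PBS, block and add primaries overnight at 4°C. For standard Duolink, follow with PLA probes for 60 minutes, ligation for 30 and amplification for 100, all at 37°C. Counterstain vimentin afterward and mount with DAPI. Removable multiwell chambers save cells and reagent, but check that they tolerate acetone and never let them dry.

Collect z-stacks of about 30 cells per condition at fixed settings. Compare RNA enrichment and PLA per unit RNA inside and outside bundles, treating each donor as one replicate. Low serum for a few days can increase bundling if it is scarce.

Finally, confirm with oligo(dT) FISH using standard PFA fixation, which avoids live delivery and antibody access problems. To claim trapping, you'll also want live tracking or photobleaching showing slower RNA in bundles.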